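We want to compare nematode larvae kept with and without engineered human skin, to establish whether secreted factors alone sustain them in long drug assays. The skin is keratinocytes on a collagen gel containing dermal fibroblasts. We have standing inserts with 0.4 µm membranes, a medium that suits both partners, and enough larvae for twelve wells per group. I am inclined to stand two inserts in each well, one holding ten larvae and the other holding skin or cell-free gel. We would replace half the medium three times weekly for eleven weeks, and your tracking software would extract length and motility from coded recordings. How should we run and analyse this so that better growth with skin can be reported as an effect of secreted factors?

What must be true for better growth to mean secretion? Nothing cellular can reach the larvae during eleven weeks beside living fibroblasts. Do the membranes guarantee that? From their specification I would expect so, and the warning against it is purely empirical. Over a few weeks, fibroblasts sometimes colonise an adjacent standing insert and embed its specimens in matrix. How they arrive is unresolved, and the observations are few and inconsistent across laboratories, so this needs testing in these wells.

Would the gel control expose it? It has no cells to escape, and larvae in contact with fibroblasts might simply look healthier.

I would keep the two groups and compare well-level trajectories, since ten larvae share each environment. Give the fibroblasts a stable fluorescent marker, inspect floors and larval inserts weekly and at harvest, and report how often crossover occurs and whether the benefit persists in clean wells. Follow up with filtered conditioned medium. If that also improves growth, I would be fairly confident in crediting soluble factors.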